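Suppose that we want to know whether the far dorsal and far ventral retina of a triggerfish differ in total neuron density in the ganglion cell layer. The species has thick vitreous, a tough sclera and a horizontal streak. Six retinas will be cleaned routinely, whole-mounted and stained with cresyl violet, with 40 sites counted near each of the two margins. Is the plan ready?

Displaced amacrine cells are the familiar objection, but a count of all neurons is meant to include them.

The plan does involve detecting objects under material that can mask them, which tends to produce undercounts. Coarsely ground kidney stones, for instance, can culture negative, probably because microbes stay enclosed. In these retinas, vitreous can remain along the central meridian and weaken staining, so that the streak may look broken and its peak two to three times too low.

That may well happen on these slides. To bias the answer, though, the missed cells must lie in the sampled fields. Every site here is near a margin, where counts remain normal even when the streak suffers, and neither peak density nor acuity is wanted.

The plan can run as written. Place sites systematically from a random start, calculate the dorsal minus ventral difference for each fish, and report it as a comparison of those two regions.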